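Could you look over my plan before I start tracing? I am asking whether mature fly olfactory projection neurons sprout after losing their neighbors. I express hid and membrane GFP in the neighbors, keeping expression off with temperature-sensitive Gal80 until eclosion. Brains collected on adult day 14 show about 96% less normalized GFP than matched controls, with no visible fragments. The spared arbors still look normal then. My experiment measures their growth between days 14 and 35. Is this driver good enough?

Yes, go ahead with it. An ablation check becomes misleading when it is made after the growth being studied. Hid has to build up, the cells have to die, and their membranes have to be removed. In the pupal brain this can take days, so dendrites may grow among plenty of neighboring material even though the adult looks almost completely ablated.

Your check was made on day 14, when your growth interval begins. Membrane GFP reports debris as well as living cells, so you already know that very little of either remains. You have no need to screen earlier drivers or collect a pupal series.

Put the ablated flies and controls lacking hid through the same temperature shift. Collect both groups on days 14 and 35, check that the antennal lobes are intact, and trace the spared arbors blind to genotype. Then compare the change in arbor size between groups. You can describe the result as growth, or lack of growth, over three weeks in which the neighbors were largely absent.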